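A hasty reader would conclude that excessive TOR growth signalling inhibits the gene regulator Yorkie in fly wings, since two of its standard markers decline. Its transcriptional activity is not detectably reduced, however, and a death-promoting response may be lowering both. Sweeping interventions can move an indicator while bypassing what it supposedly indicates.

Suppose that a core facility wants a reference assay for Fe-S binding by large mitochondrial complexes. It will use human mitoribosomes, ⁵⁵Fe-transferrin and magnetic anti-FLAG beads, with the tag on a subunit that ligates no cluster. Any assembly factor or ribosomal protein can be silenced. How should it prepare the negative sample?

Silencing the core factor ISCU2 would be just such an intervention. Bead counts stand in for clusters as the markers do for Yorkie, and the bypass is increased iron import. Surplus mitochondrial iron probably aggregates and co-purifies, so the negative sample could outcount the positive and discredit a sound assay.

Where the fly worker adds readouts, the facility should narrow the perturbation. ISCU2 depletion can increase counts despite real clusters, though not in all hands, so check lysate and control-bead counts before trusting it. Prepare the negative by depleting the ligating subunits for all clusters. Accept it if lysate ⁵⁵Fe per milligram is unchanged, bait is recovered, and counts approach those of an unrelated tagged mitochondrial protein.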